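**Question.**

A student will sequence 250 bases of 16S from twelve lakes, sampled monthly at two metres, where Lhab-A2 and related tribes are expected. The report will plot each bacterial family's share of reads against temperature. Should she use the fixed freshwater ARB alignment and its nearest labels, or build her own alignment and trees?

**Model answer.** All her assignments will rest on one reference, and checks with a common dependency can be wrong together. In mouse tissue, for example, two antibodies can both miss a protein that is present, possibly because its shape hides it from both.

For an alignment to mislead in this way, the groups being distinguished must be close enough for a few misplaced bases to matter. That holds among neighbouring genera: Lhab-A2 appears to mix *Limnohabitans* with *Polaromonas* relatives, so establishing its genus takes joint realignment, all neighbouring genera and tests at different lengths.

Her report, however, counts families. Both parts of Lhab-A2 fall within Comamonadaceae in this database, so confusing them changes no total. She should keep the curated alignment, adopt the nearest labels, and sum the reads by family.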